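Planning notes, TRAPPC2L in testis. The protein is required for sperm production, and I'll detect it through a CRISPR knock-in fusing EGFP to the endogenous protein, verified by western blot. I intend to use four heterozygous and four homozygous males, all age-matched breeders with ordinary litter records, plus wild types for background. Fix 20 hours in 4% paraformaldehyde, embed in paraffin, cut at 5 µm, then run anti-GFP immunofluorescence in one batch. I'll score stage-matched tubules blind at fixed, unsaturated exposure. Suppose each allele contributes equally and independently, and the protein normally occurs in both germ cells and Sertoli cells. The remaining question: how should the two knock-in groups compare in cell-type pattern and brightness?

Your comparison relies first on the tagged protein behaving normally. EGFP is larger than TRAPPC2L and could obstruct its assembly into the TRAPP complex. However, your homozygotes have no untagged copy and breed normally, although sperm production requires the protein. A subtle defect remains possible, but one large enough to change the cell-type pattern is unlikely.

Reading allele dosage from brightness also assumes ordinary diploid cells, and testis contains haploid ones. Only half of a heterozygote's spermatids inherit the tagged allele, so you might expect a mosaic. But they inherit protein and RNA from spermatocytes carrying both alleles, and remain joined by cytoplasmic bridges that share gene products. Mosaicism would require mostly postmeiotic expression with unusually poor sharing, which is unlikely for a small cytoplasmic trafficking protein.

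Finally, paraffin-embedded testis has more autofluorescence and epitope masking than cultured cells. Masking should reduce signal proportionally in both groups when they are processed alike, and antibody detection does not require EGFP fluorescence to survive. Background will compress the raw ratio, but the strongest autofluorescence is usually interstitial, and your wild types let you subtract what remains within tubules.

You should see the same pattern in both groups, with staining in germ cells and Sertoli cells and no division into positive and negative spermatids in heterozygotes. In stage-matched tubules, homozygotes should be roughly twice as bright after background subtraction. Your plan supports that comparison as it stands.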